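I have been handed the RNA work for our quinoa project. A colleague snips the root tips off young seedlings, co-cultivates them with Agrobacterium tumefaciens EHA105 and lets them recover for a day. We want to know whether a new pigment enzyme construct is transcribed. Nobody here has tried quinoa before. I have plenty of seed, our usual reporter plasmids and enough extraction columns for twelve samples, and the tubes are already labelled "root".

Before I use any columns, I need to stain whole seedlings and see which organ expresses. The cut cannot tell me that. In young ice plant seedlings, removing the root tip helps EHA105 transform more plants, yet staining appears mainly in cotyledons and is undetectable in roots. If quinoa behaves similarly, root samples could make a working construct look dead, and whole seedlings would probably dilute its transcript.

The ice plant evidence is narrow and may not carry over, so cotyledons are only my first guess. I will treat a batch with the same strain, promoter, age and timing, using intron-containing GUS because bacteria cannot splice it. I will score cotyledons, hypocotyls and roots separately, then relabel the tubes for whichever stains most reliably.

Seedlings per pool will equal my target tissue mass divided by that organ's mass per seedling, within column capacity. I will blot and freeze the tissue immediately, and run plant reference, no-RT and plasmid controls. If only the reference amplifies from cDNA, I will revisit the stained batch before doubting the construct.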